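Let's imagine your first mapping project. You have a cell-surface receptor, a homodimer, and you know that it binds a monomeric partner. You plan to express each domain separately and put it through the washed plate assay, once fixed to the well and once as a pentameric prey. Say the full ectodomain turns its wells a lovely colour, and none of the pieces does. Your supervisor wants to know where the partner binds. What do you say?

You'll be tempted to say, "It needs several domains," or, "Let me make some dimers." What you should say is, "I'm putting those pieces on a surface plasmon resonance chip." A single domain from a receptor like this can give you nothing as bait, nothing as prey, and then bind about as well as the whole protein when you immobilise it for SPR. If you save the instrument for your plate hits, you'll never see that.

So attach each piece to its own surface, with the full ectodomain on another and the tag alone as a reference, all in roughly equal molar amounts. Flow freshly gel-filtered partner over them, from a tenth of the intact KD to ten times it. Subtract the reference, plot the plateaus against concentration, and fit a binding curve.

Keep the pieces on the chip, by the way, since we don't know whether this works with them in solution. Then look for the smallest one that saturates with nearly intact affinity, and take that answer to your supervisor.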